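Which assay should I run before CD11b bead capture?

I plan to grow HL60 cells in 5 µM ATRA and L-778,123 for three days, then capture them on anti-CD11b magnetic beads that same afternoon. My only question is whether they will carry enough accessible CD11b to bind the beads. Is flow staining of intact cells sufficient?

Yes, intact-cell staining measures just what you need.

Low surface CD11b becomes misleading when someone uses it to conclude that these cells have failed to differentiate. HL60 cells kept in ATRA and L-778,123 display less of it even while strongly expressing granulocytic mRNAs, so that conclusion has to wait for transcript measurements and a washout after the first day.

You are asking only what a bead can reach that afternoon. Abundant ITGAM mRNA will not bind a bead, and recovery in a washed culture says nothing about the surface of the cells you will use. A dim signal matters for capture whatever its cause.

Take an aliquot shortly before the separation and stain it without permeabilizing, ideally with the antibody clone used on the beads. Gate on live single cells, and include a negative staining control and ATRA plus vehicle cells as a bright reference. Expect the treated cells to be dimmer. Compare their intensity and positive fraction with what your capture needs, and proceed if they meet it.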